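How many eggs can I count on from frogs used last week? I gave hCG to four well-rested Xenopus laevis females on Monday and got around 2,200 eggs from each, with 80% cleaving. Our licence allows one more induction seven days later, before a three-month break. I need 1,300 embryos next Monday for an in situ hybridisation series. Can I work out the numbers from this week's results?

A laevis ovary contains oocytes at all stages, so a rested female ovulated twice, a week apart, gives about as many eggs the second time. Expect around 2,200 each again. Reusing your 80% is the risky part, because the second batch may fertilise less well.

Budget for about two-thirds of your earlier rate:

Eggs to inseminate = embryos wanted / (0.65 × first cleavage proportion).

For you, that is 1,300 / 0.52 = 2,500 eggs, compared with about 1,600 at the old rate. Your frogs should supply that easily, so just prepare about 1.5 times the dishes. Use all four females, keep their eggs apart in case one clutch fails, and look for cleavage early enough to fertilise more.

The fertility drop is less well supported than the unchanged yield, and applying it to a rate as high as yours is an extrapolation. To check it, track mean second-session cleavage divided by mean first-session cleavage over several cycles, including rested females fertilised that day with the same sperm.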